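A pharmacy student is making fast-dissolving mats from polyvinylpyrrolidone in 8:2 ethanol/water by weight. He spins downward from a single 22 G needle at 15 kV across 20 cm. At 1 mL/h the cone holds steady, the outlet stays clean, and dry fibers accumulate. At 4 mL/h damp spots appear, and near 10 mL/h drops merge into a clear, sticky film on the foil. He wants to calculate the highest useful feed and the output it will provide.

Begin with what makes a deposit wet. At feed rate Q and polymer mass per solution volume c, polymer leaves the needle at Qc. The solvent load also grows in proportion to Q. Faster feeds generally make thicker jets, which dry more slowly, so eventually the jet arrives still liquid.

A much faster window would need another way to solidify the jet. Ethyl cellulose in aqueous ethanol seems to have one. It is insoluble in water, so losing ethanol may precipitate it in flight, while rapid flow probably overcomes drying at the tip. It can therefore recover at 100–150 mL/h after spinning badly near 10 mL/h.

This student's polymer, however, is polyvinylpyrrolidone, which dissolves in both ethanol and water. Losing ethanol leaves it dissolved in the remaining liquid. His sticky film marks a real drying limit, and the ordinary low-rate search follows.

1. Work in a fume hood with the collector grounded. Hold voltage, distance, temperature, and humidity constant, since each can move the limit.
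2. Start at 1 mL/h and rise toward 4 mL/h in steps of 0.5 mL/h, letting the cone settle each time.
3. Stop when dripping or dampness persists, because extra flow will only add solvent.
4. At each acceptable rate, collect for a measured time t, long enough to give a weighable mat. Vacuum-dry it and record its mass m.
5. Compute output as m/t. Since the polymer supplied was Qtc, yield is m/(Qtc).
6. Use electron microscopy to reject settings that give beads or fused fibers.
7. Repeat the fastest passing rate, and operate slightly below it to allow for changes in room air.

For example, if c is 0.10 g/mL and 2 mL/h passes, output cannot exceed 0.2 g/h. If he needs substantially more, he should plan on longer runs or additional needles.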